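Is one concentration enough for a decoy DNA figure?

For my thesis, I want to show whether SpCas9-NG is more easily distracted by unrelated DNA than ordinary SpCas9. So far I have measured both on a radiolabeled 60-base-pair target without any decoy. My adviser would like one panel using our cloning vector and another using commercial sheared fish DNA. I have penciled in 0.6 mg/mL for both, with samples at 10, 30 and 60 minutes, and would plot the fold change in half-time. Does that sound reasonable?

A single matched dose and a half-time is the natural first choice, but half-times ignore how much target ever gets cut. Your two decoys may give similar fast rates for ordinary Cas9 even though the fish DNA leaves most of the substrate untouched. That same dose may silence NG altogether. Sheared genomic DNA can be a far stronger inhibitor than vector, for reasons that are still unclear.

I would change the plan as follows.

1. Run separate vector and fish DNA series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, combining decoy and target before the enzyme arrives. Keep the lowest dose, since even that much plasmid can slow a relaxed variant about tenfold.
2. Begin sampling within seconds and continue for two hours. By ten minutes, the rise could be over.
3. Fit one or two exponentials to cut/(cut + uncut), with unconstrained amplitudes, and plot amplitudes as well as rates.
4. Build each panel around a dose where both proteins work measurably. A flat line gives only a limit and calls for less decoy.

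To check for sequestration, look for reduced target binding in a gel shift with catalytically dead enzyme.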